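Even in 7 M urea, some guanine-rich DNA strands fold when salt is present, probably into four-stranded structures. Folded, they can keep pace on a gel with shorter, cleaved strands, so a crisp "product" band may contain nothing cleaved at all. Matching a predicted mobility identifies a molecule only when nothing else in the mixture can match it.

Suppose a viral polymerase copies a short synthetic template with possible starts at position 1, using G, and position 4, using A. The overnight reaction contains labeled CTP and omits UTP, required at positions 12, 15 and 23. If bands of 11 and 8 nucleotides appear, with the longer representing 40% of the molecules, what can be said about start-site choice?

The 11-nucleotide band is the supposed product here, and its mimic is downstream RNA that overruns position 12 and ends at the next stop, since 15 − 4 = 11. Every such molecule raises the apparent upstream share. The match is in actual length, so harsher denaturation, useful against folded DNA, will not undo it.

Stops made by omission can leak, and the result therefore supports an upstream share of zero to about 40%. A firmer figure requires 5′-end evidence. Repeat the reaction with γ-32P ATP as the sole label, without phosphatase and beside an inactive-enzyme control, and measure the long-to-short signal ratio, r. For every short molecule in the original reaction, r long molecules came from position 4. Reassign those to the downstream start, allowing for their label content, before calculating the shares.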